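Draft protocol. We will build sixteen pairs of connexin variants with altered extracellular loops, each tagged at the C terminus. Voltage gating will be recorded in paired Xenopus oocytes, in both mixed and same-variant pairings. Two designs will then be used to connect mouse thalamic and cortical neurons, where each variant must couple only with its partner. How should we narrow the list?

Comments. The handiest data for the shortlist will come from a host other than the one where the proteins must work. An interaction seen in one kind of cell may be undetectable in another, so a stand-in can disqualify good candidates.

Here the temptation will be to strike out anything that self-couples in oocytes. Yet an engineered connexin can do that and show no detectable self-coupling in mammalian cells or animals. This is known from only one variant, and is unexplained, but it could cost you your best pair. Let mammalian cells decide:

1. Co-plate separately transfected HEK293FT populations carrying green or far-red fusions. Test each variant against itself, its partner, Cx36 and Cx43, and check membrane localization.
2. Score dual-labelled cells as a percentage of transfected cells by flow cytometry, excluding doublets. Run about six replicates alongside known incompatible pairs.
3. Confirm by dual patch clamp in cells lacking Cx43 and Cx45, starting with ten pairs per condition.
4. Advance designs whose partners couple while both same-variant conditions stay at background, even if oocytes disagree. Redesign those whose unwanted coupling persists in mammalian cells.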